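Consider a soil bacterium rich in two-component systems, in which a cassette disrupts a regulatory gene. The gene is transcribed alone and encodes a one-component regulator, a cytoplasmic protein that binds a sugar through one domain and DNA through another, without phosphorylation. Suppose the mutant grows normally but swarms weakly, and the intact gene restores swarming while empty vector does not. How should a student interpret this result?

A rescued mutant needs further scrutiny when the gene encodes half of a kinase–regulator pair. The other half may remain unpartnered, and a requirement for the system must then be judged from a strain lacking both. Here, sensing and DNA binding belong to one protein, so no cognate partner is left behind and there is no second gene to disrupt. The standard reading applies. Rescue argues against a secondary mutation or an effect on neighbouring genes, and the student should conclude that normal swarming requires this regulator under the conditions tested.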